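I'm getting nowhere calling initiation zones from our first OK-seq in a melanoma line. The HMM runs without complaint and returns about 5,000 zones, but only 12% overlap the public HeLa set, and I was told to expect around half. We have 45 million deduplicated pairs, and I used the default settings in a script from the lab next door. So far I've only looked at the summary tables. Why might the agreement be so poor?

My best bet is that the strands are reversed, so the HMM is calling termination zones. An overlap of 12% is around chance, too low for cell type alone, and 45 million pairs should be enough.

Plot your fork directionality averaged over the HeLa zones, 100 kb either side, and browse a few megabases alongside the HeLa track. It should rise from left to right through each zone.

1. If it falls, the strands are inverted, probably because the script assumes different adapters or the other mate. Swap them and rerun.
2. If your track has clear transitions that are displaced from HeLa's, check the genome builds. Older HeLa data are on hg19 and may need lifting over.
3. If it is flat everywhere, check that both mates aren't being counted by their own strands, which cancels the signal. If read 1 alone is also flat, suspect poor Okazaki fragment enrichment and repeat the prep with tighter size selection.
4. If it rises properly, the calling or comparison is at fault. Try 1 kb bins with about 15 kb smoothing, and count any overlap between whole zones.

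If it's still unclear, run the raw HeLa reads through your script. Recovering the published zones would point back to your library or its adapter orientation.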